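In two-bud stem explants of the Arabidopsis line SIP1pin1smxl678, one bud often dominates and then stops, after which the second grows, so final lengths hide the earlier dominance. The usual competition score, the relative growth index (RGI), is the longer bud's length divided by their combined length. It runs from 0.5 (equal buds) to 1 (complete dominance). Because it ignores growth order, it falls as the second bud catches up. A low endpoint RGI therefore does not demonstrate weak competition.

The likely reason the second bud waits is that the leader inhibits it. However, this line activates very slowly, so independent buds with variable delays and brief growth could also look sequential.

This handover also occurs within 10 days in brc1brc2smxl678, although its RGI remains intermediate. Lone buds of that line start promptly, which supports inhibition by the leader there. Handover is not evident over 10–12 days in brc1brc2 or d14, or at 10 days in smxl678 alone. Its reach beyond these lines isn't established. Check other smxl678 combinations, and any line, treatment or species whose branches might stop growing before scoring.

1. Measure both buds daily, up to your planned endpoint. Workable durations in Arabidopsis are 10–12 days, or 19 for slow lines.
2. Calculate RGI only for explants with an active bud, and report the percentage of active explants separately. A workable definition of active is growth above 2.5 mm/day.
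3. Plot top against bottom bud length for each explant, joining successive days. A diagonal path shows simultaneous growth, and a path along one axis shows dominance. A path that follows an axis and then turns toward the diagonal shows a handover. These plots reveal the order that endpoint RGI misses, but do not give a corrected score.
4. If you find handovers and need to know whether they reflect competition, first try removing the leader early in a subset, keeping its adjoining leaf. If the second bud starts sooner than in intact explants, that supports inhibition by the leader. Unchanged timing points to its own slow activation.

Endpoint RGI describes the growth pattern adequately when it is near 1, when time courses under the same conditions already exclude handovers, or when you only care how evenly final length is shared. Otherwise, run the time course. If it shows no handovers, keep endpoint RGI. If it shows them, report the trajectories alongside RGI and do not read a low score as weak competition.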